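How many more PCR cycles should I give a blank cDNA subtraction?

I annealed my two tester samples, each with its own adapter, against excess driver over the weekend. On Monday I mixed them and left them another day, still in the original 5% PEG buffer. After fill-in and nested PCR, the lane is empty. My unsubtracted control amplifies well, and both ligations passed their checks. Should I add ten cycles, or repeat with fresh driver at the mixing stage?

I would repeat it with more PEG at the mixing stage. Your controls suggest that the ligation and PCR work, so the likely problem is a lack of template.

Only duplexes carrying both adapters amplify exponentially, and they cannot form until the two samples meet. Over the weekend, free strands became so dilute that they virtually stopped finding partners. Monday's mixing did nothing to speed them up. Fresh driver contributes no adapter-bearing strands, and extra cycles are an unreliable rescue once template falls below the practical detection limit.

Run the first hybridization for about 45 hours at 68 °C. Combine the samples without melting them, and take PEG from 5% to 15% by adding one volume of 55% stock to four volumes of sample. This raises the effective strand concentration so that annealing resumes. Incubate for 24 hours more, then finish as before. A parallel tube left at 5% will test the diagnosis, which is worthwhile because the failure time varies with the material.

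If adding PEG is impossible, cut the first incubation to around 8 hours and settle for less enrichment.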